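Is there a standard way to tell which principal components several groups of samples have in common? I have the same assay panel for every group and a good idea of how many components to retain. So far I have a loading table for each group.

Fit the groups together. Comparing those tables against .95 congruence often misses exact sharing, even after optimal rotation, because each table contains its own noise.

Standardize within groups, then fit a simultaneous component model with some loading columns identical everywhere and the others free. Alternate between estimating uncorrelated, unit-variance scores and regressing for loadings, using all groups for the identical columns and each group alone for its free ones. Try every number of identical columns and plot explained variance. Those you can impose before it drops appreciably are your shared components.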